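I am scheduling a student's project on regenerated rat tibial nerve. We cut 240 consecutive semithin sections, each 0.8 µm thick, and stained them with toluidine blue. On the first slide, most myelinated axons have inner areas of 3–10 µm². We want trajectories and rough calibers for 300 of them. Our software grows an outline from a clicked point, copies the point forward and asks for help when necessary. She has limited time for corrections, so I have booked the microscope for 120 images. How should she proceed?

Extend the booking to cover all 240 sections. Alternate sections would save imaging, but would probably give her about a third more corrections. With small axons, doubling the gap can nearly triple the failures per step, which outweighs having half as many steps.

1. Confirm the sizes using d = 2√(area/π). Your areas correspond to about 2.0–3.6 µm, below the rough 4 µm boundary where most failures occur. Minor bends, changes of outline or registration errors can push a copied point out of such interiors. Comparing an assumed tilt with the radius overlooks these effects and cannot justify a wider gap.
2. Acquire at about 0.2 µm per pixel, giving ten pixels across the smallest axons. Coarser images will need more hand tracing. Align the stack and retain grayscale, because thresholded myelin can develop holes through which outlines leak.
3. If microscope time still tempts you to economize, start with about 30 consecutive sections. Have her trace one set of axons at 0.8, 1.6 and 2.4 µm spacing, with the thinnest fairly represented.
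4. Add up the stops over that same distance for each run. Project the workload as 300 × the number of images × the measured stops per axon per image, using 240, 120 or 80 images with the matching rate. If she measures only the 0.8 µm rate, multiply its projected total by about 1.35 for 120 images or 1.45 for 80.
5. Propagate all the axons through the chosen series. She should draw a circle wherever an interior is too tiny to fill.
6. Review the finished traces for sideways jumps and for fills in pale spaces enclosed by neighboring sheaths. Check sudden area changes as percentages of each axon's mean, allowing more variation in the smallest.

The multipliers are not established across nerves or programs, and they describe interruptions only. Time her pilot before fixing the schedule.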